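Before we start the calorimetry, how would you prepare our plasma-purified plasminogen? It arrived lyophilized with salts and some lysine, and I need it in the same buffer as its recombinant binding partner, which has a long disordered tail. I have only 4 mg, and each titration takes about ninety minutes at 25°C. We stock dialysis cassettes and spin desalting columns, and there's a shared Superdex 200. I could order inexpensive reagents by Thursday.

I'd run the plasminogen over the Superdex 200, then dialyze it alongside its partner in the same beaker. Lysine occupies the kringle sites your partner may need, so it must be removed thoroughly, and the column also removes aggregates. If it is busy or gives poor recovery, use dialysis alone with three changes. A single spin desalting pass can leave enough lysine to compete.

Dissolve the powder gently in the supplier's stated volume, ideally giving 2 to 4 mg/mL. Order AEBSF, since trace plasmin could clip the disordered tail during a titration. Treat with 1 mM for 30 minutes at room temperature, then spin and load. D-Val-Phe-Lys chloromethyl ketone is a more selective, pricier alternative.

Use 50 mM sodium phosphate, 100 mM NaCl, pH 7.4, without reducing agent. Concentrate first, then dialyze in separate cassettes overnight at 4°C against two 1 L portions. Save the final dialysate for dilutions and a partner-into-buffer blank.

Measure concentration afterward, taking A280 as about 1.7 for 1 mg/mL. Recovering 3 mg gives roughly seven 300 µL loads at 15 µM in a small-cell instrument, with 150 to 200 µM partner in the syringe.

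Before titrating, incubate a little of the mixture for two hours at 25°C and run a reducing gel. If the tail is clipped, repeat the inhibitor treatment and dialysis.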